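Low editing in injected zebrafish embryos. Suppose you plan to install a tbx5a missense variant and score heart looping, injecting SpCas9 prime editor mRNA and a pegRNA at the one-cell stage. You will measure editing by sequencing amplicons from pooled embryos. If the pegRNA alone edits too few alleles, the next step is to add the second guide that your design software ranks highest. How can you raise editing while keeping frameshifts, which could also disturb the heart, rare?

Widen the guide search first. Software restricted to NGG PAMs may offer only PE3 guides, which also nick unedited DNA and risk more indels. Look for PE3b guides, whose spacers match the edited sequence, beside both NGG and NAG. Although SpCas9 recognizes NAG weakly, such a guide modestly improves on no nicking guide, with very few indels, at one mouse cell line site at least. That holds for a plasmid editor and a pegRNA carrying extra silent changes, so injected fish need their own test.

Split each of three clutches among the NAG guide, your best NGG guide and a non-targeting guide. Hold the editor, pegRNA and total guide dose constant, and leave some siblings uninjected for background. Set an indel limit, then sequence each pool for the intended edit and indels.

For the heart experiment, inject whichever mix edits most within that limit. If it is the non-targeting mix, go ahead without a nicking guide.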